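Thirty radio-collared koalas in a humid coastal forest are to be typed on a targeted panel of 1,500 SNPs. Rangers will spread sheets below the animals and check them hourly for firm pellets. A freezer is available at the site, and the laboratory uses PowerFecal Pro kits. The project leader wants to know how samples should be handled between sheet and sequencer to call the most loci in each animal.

Shake each fresh pellet in lysis buffer, remove it, freeze the wash and extract from that liquid alone. The steps follow from where the DNA is.

A pellet picks up koala cells as it passes along the gut wall. The wanted DNA therefore lies mainly outside, while the bulk consists of leaf remains, microbes and inhibitors. Sampling should collect as much surface and as little bulk as possible.

Freezing and later shaving appears to meet that aim, but in practice it can leave around two thirds of loci uncalled. Washing can bring the loss close to that of tissue. The likely reason, still unproven, is that liquid reaches the whole coating without cutting into the interior.

The cells must be dislodged, so shaking is essential and the tube must let the pellet move. The interior must stay behind, so the pellet must remain whole and come out afterwards. Find a time and force that satisfy both needs using pellets from the same animals, and have every ranger use them.

All the wash should enter extraction, so prefill each tube with the kit's starting volume, 800 µL of CD1, and add one pellet promptly. DNA can degrade, so keep the wash cold, freeze it at −20°C as soon as possible and transport it frozen. Within a month, transfer it into the kit's first step. Use one hour at 65°C and seven minutes of vortexing at maximum speed, then finish the extraction and concentrate the 100 µL eluate to 50 µL.

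Some foreign DNA remains, so yield cannot measure success. Calculate missingness = uncalled loci / 1,500 for each sample, and review the mean, the worst values and the share passing your threshold. Calls can be wrong, so compare replicate pellets or tissue.

Support is narrow. Repeat these checks before extending the method to old, dry or soft faeces, other species or unfrozen storage.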